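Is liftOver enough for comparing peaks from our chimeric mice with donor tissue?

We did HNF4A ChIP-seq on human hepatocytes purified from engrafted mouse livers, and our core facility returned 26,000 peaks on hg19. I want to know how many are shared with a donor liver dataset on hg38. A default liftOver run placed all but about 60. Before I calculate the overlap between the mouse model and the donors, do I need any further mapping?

Keep your liftOver result and go straight to the overlap. Run `bedtools intersect -u -a lifted.bed -b donors.bed`, count the output lines, and divide by the number of peaks successfully lifted. In your methods, give the chain file, the default minMatch of 0.95, and the number excluded during conversion.

Further mapping earns its place when you are seeking orthologous sequence across a gap like that between the human and mouse genomes. There, pairwise chains omit many regions that an independent multispecies alignment can find, so a peak should fail in both before it is declared non-alignable.

Your cells grew in mice, but their DNA is human, and both peak sets are on human references. Going from hg19 to hg38 just updates the coordinates of almost identical sequence, which these chains handle well. Losing about 60 peaks out of 26,000 is unremarkable and usually reflects places where the reference was rebuilt. List them as unconverted, and do not count them as differences in binding between the engrafted cells and the donors.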